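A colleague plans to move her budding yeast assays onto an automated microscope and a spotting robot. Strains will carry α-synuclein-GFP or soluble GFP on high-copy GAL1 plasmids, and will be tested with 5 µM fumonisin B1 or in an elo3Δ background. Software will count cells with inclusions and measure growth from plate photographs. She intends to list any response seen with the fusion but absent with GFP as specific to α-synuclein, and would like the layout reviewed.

The layout needs GFP with a short plasma membrane anchor. Under either of her perturbations, this protein forms cytoplasmic inclusions in most cells and impairs growth, although it is harmless in untreated wild-type yeast. Soluble GFP stays diffuse and misses both effects. Her software could therefore credit α-synuclein with a response that an anchor on GFP is enough to produce. A general disturbance of plasma membrane protein trafficking is the probable cause, but the control is needed whatever the explanation.

She should revise the run as follows.

1. Fuse the membrane-anchoring tail of Ste18 or Ras2 to the C terminus of GFP in the same vector. Confirm that it reaches the plasma membrane in untreated wild-type cells.
2. Express anchored GFP, soluble GFP and α-synuclein-GFP at similar levels, with and without each perturbation. Soluble GFP still accounts for GFP expression itself.
3. Include empty vector throughout, because fumonisin B1 slows growth on its own.
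4. Collect images after 6 hours of galactose induction, and calculate the fraction of cells with inclusions.
5. Have the robot spot tenfold dilutions on galactose plates, and photograph them after 3 days at 30°C.

If both anchored GFP and α-synuclein impair growth, her first move should be to match their measured abundance. For each protein, she can then divide perturbed growth by unperturbed growth and compare the ratios. Only a defect beyond that of anchored GFP is a candidate for a specific effect. This comparison has not been shown to isolate one, since the two proteins might harm cells by separate routes.

The final list should give localization and growth their own verdicts. Where α-synuclein responds and correctly localized anchored GFP is unaffected, she has a better case for specificity. Where anchored GFP responds similarly, she should leave that readout off her list of specific effects.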